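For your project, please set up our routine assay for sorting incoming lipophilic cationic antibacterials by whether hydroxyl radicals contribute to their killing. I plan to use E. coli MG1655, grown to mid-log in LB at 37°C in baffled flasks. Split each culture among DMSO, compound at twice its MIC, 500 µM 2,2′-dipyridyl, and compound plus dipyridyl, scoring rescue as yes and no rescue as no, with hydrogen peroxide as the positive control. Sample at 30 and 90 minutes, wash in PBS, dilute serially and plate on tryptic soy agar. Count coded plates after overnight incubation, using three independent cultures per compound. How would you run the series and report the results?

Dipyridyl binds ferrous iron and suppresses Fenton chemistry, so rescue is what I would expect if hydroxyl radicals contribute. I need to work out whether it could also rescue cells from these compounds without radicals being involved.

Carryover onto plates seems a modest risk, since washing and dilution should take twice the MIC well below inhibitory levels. Iron starvation could protect by slowing metabolism, so I would call rescue only consistent with radicals. The negative score rests on something I have not measured either: that the chelator does its job, harmlessly, while the compound is present. Dipyridyl alone and peroxide rescue say nothing direct about that mixture, and colony counts cannot tell irrelevant radicals from unsuppressed ones.

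Logic exposes that gap, but what happens in it had to be observed by experiment. An otherwise harmless dose of dipyridyl can intensify the radical signal, DNA breakage and killing from a membrane-active antibacterial, as many lipophilic cations are. Labs' results are mixed, with ordinary protection against some compounds, and the limited evidence establishes neither cause nor frequency. I therefore need to check every incoming compound.

I would add flow cytometry with the radical probe hydroxyphenyl fluorescein to each arm, with no-dye controls, and a chelator-free comparison of killing in air and under strict anaerobiosis. Alongside log reductions from the three cultures, I would report radicals as possibly contributing when signal and killing fall together, and probably not required when killing survives a return to baseline signal or the removal of oxygen. Wherever the signal persists or rises, I would report the dipyridyl test as inconclusive.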